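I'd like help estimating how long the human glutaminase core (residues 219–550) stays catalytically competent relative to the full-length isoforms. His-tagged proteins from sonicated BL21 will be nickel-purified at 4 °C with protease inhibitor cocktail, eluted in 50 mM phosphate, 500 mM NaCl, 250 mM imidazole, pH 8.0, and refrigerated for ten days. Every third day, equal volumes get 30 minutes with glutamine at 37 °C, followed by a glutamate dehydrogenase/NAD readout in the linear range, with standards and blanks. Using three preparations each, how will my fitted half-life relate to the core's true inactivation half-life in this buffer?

Your fitted half-life should be a reasonable estimate of the core's true inactivation half-life in this buffer at refrigerator temperature, and the comparison with the full-length isoforms should be fair.

Because you assay equal volumes, protein destroyed by contaminating proteases would count as inactivation and shorten the estimate. To matter, though, proteolysis would have to remove a substantial share of the catalytic domain within ten days. You purify cold with inhibitors, wash away most host proteases on the column, and store the protein cold. The core is also a compact folded domain, lacking the flexible ends that trace proteases attack most readily. Clipping its tag would probably leave activity intact, and digestion of molecules that have already unfolded would not alter the measured decay. I would not expect degradation to shift the answer appreciably.

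The linear readout makes the signal proportional to remaining activity, while standards and blanks keep different days comparable. Any constant loss during the 30 minutes at 37 °C cancels when you normalize each preparation to its own day-zero value.

Fit each preparation separately, then report the mean and spread of the three half-lives for each construct. Readings on days 0, 3, 6 and 9 will best resolve half-lives of roughly two to ten days. If a protein barely declines, report a lower bound, and if it is inactive by day 3, report an upper bound.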